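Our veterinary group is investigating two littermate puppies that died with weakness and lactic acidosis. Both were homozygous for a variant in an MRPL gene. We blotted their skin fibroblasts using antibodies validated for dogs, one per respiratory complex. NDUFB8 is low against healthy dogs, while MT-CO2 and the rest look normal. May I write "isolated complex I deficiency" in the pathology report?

That wording would be premature. A damaged mitoribosome can leave MT-CO2 looking healthy while complex IV fails, even in fatal disease. The evidence is thin and comes from human cells, so check your canine lines directly. Assay complex I and IV activities beside several healthy dogs, and probe a fresh membrane for COX4, normalizing to total protein. If both activities are low, report combined deficiency regardless of MT-CO2. Consistently weak COX4 indicates reduced complex IV abundance. Clear that complex only when its activity and several subunits are normal, and record it as undetermined meanwhile.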